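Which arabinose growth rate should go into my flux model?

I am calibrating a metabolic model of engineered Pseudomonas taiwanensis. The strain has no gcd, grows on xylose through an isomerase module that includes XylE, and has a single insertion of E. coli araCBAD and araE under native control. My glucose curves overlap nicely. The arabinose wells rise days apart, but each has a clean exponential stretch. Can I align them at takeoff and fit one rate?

Aligning them would hide your best clue. Late, uneven takeoff suggests that mutants are taking over, so you could end up calibrating against a genotype you never designed.

Suspect a harmful component before assuming that uptake or expression is too low. In this host, araE can hinder arabinose growth despite single-copy integration and native control, and araCBAD is enough for good growth. Glucose curves will not expose the problem.

Build a version containing just araC, araBAD and their divergent promoter region. Experience varies among labs, so run independent clones beside your present strain on both sugars for up to a week. Record lag and the slope of ln(OD) against time separately.

Meanwhile, purify colonies from separate late wells, retest them and sequence their cassettes. Recurring stops or frameshifts in araE support dropping it. If your clean rebuild matches those isolates in both lag and rate, use its rate in the model. Leave the uptake reaction without a gene assignment, since entry could be through XylE or a native transporter.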